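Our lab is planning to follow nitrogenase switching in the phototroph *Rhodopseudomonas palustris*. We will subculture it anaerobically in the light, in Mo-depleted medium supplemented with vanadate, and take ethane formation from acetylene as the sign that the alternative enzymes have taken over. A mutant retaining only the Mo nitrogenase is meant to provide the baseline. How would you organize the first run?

Spend the first run finding out whether that mutant is inactive. In *Azotobacter vinelandii*, the equivalent strain produces about as much ethylene and ethane as its parent after prolonged Mo starvation with vanadate. Whether *R. palustris* does the same is not established, but if it does, both your baseline and your marker would mislead you.

Confirm the genotype, then carry mutant and parent through at least three passages in depleted ammonium medium. That schedule comes from *Azotobacter*, so check cellular Mo by ICP-MS. Derepress and assay under your normal anaerobic, illuminated conditions, comparing both strains in 1 µM vanadate with and without 1 µM Mo. Include cell-free tubes and, if available, a strain lacking NifDK. Measure both gases, and establish that you could see ethane at around half a percent of the ethylene before calling it absent.

If the depleted mutant is at background and the parent is active, use it as the baseline for those conditions. If the mutant is active, give it up as a blank and require other evidence, including which proteins are present, before reporting a switch.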